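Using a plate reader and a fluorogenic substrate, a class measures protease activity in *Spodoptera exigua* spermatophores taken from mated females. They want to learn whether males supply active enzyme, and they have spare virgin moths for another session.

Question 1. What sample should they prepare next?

They should separate pairs five minutes into copulation, let each male finish his spermatophore externally, and collect it once complete. For activity measurements, they should omit protease inhibitors.

Question 2. Why are the dissected samples insufficient?

They formed amid female secretions, so even after rinsing, their activity could belong to either sex.

Question 3. Should the new samples serve as protease-free blanks?

No. Cleavage still occurs in them, pointing to male enzymes. That evidence concerns just one protein, so the class should test its own substrate, with virgin tracts of both sexes alongside.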